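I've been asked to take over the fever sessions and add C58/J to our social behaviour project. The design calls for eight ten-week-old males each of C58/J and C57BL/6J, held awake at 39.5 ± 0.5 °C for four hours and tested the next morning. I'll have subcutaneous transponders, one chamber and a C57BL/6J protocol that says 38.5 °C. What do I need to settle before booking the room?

I need a setting for each strain before I need a timetable. Copying 38.5 °C would be easy, but it can push C58/J past 40 °C. These males reach 39.5 °C with the air at just 33.5 °C. I mustn't take comfort from their baseline readings, since they rest cooler than C57BL/6J. Their constant movement might supply the additional heat.

First I'll get a removal temperature agreed with the vet. Then I'll run three C58/J beside three C57BL/6J at 33.5 °C, scanning every five to ten minutes. I'll turn the chamber up only if the C58/J readings flatten out below 39 °C, and I won't raise it to bring the C57BL/6J mice into range while C58/J are inside. Next comes a full four-hour run, checking every animal, because a good average can conceal one hot mouse.

My write-up has to give both air and body temperatures, as the strains will be sitting in different air. I'll book the pilot first, followed by separate days provisionally set at 33.5 °C for C58/J and 38.5 °C for C57BL/6J.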